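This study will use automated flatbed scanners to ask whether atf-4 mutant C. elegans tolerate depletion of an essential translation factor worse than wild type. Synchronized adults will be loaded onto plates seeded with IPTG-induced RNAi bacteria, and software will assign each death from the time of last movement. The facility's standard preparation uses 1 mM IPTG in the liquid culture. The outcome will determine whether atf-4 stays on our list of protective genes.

The target is essential and the standard preparation induces fully, a combination that can yield a false negative. With rrt-1 RNAi, gcn-2 mutants die about as early as wild type at 1 mM, but live roughly 10% less than wild type at 0.25 mM, probably because the target is then only partly inactivated. Precise death times cannot tell us what another dose would show, so we will test whether our clone and mutant share this behavior.

1. We will induce liquid cultures of the RNAi clone and empty vector at both 0.25 and 1 mM IPTG, then seed the plates.

2. Both genotypes will receive all four preparations in the same run. Each of the eight groups will contain about 100 adults on several plates, distributed across scanners so that no group is tied to one instrument.

3. We will plot survival and estimate mean lifespan for every group, applying the same censoring rules throughout.

4. For each genotype and dose, we will divide mean lifespan on RNAi by mean lifespan on the matching empty vector. This distinguishes sensitivity from a difference in normal lifespan. The gap at each dose will be the wild-type ratio minus the mutant ratio.

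5. We will repeat the run with fresh cultures and worms, and compare the two gaps within each run, since variation between runs could blur a small difference.

6. If both genotypes die early with overlapping curves at 1 mM, we will withhold a negative call until the 0.25 mM groups are analyzed. A large loss of wild-type lifespan will not by itself disqualify either dose.

We will adopt 0.25 mM if it reproducibly separates the genotypes better, and we will keep atf-4 on the list if the mutant consistently loses a greater share of its lifespan at either dose.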